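Steps that separate or digest can remove the very thing you hoped to measure, starting with whatever is least secure. For example, a weakly joined protein complex treated with a cross-linker can come apart on a native gel although it holds together in solution. The reagent possibly loosens an interface, leaving electrophoresis to finish the job.

Similarly, Accutase is considered a gentle way to detach macrophages, yet long, warm exposure reduces staining for their surface protein CD11b, probably through cleavage. Both readouts report something as missing that was there before handling.

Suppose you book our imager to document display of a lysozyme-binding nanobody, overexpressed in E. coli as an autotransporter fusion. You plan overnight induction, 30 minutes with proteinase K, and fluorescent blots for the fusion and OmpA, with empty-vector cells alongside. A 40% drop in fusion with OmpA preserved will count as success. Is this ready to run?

Your protease, like the gel and the Accutase, may act further than intended. If the fusion unsettles the envelope, internal copies will be digested and counted as surface copies. Your whole 40% could arise this way.

We would ask for two additions first. One is a blot for soluble periplasmic SurA, which can lose nearly half its signal while OmpA loses only a tenth. Measure it in the same mock and treated samples as the fusion, since empty-vector cells cannot show damage that the fusion causes. Count only loss clearly beyond SurA's, and if SurA falls heavily, try weaker induction or 60 minutes of digestion on ice. The other is confirmation by immunofluorescence on unpermeabilised cells, with displayed and periplasmic controls.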